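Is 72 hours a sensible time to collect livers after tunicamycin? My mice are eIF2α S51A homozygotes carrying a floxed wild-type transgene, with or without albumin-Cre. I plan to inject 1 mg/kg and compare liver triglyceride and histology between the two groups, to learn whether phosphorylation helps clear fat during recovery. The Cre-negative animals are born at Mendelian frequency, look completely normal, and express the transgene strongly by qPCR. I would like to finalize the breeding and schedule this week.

Use Cre-negative heterozygous littermates carrying the transgene as your controls, and start with collection at 24 hours or earlier. At that dose, you may have no homozygotes alive at 72 hours, even among those without Cre.

Regard your rescued mice as possible partial loss-of-function mutants. Ordinary life can require far less phosphorylation than acute ER stress does. Strong qPCR signals are little reassurance, because nearly tenfold mRNA can mean well under twofold protein, and the S51A protein remains to compete with it. If both of your groups are impaired, their difference will understate what phosphorylation does.

Here is how to set it up.

1. Breed four groups of transgene carriers: homozygotes with Cre, homozygotes without it, and the two matching heterozygous groups. Never pool rescued homozygotes with the heterozygous controls by default.

2. Quantify total liver eIF2α protein as a fold change, R, over nontransgenic mice. Estimate the homozygotes' wild-type fraction as (R − 1)/R. If R were 1.5, that would be a third, against a nominal half in heterozygotes. This holds only if S51A abundance stays constant, so check phospho-eIF2α and CHOP induction too.

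3. Run a small pilot of every group across the intended time course, with frequent checks and humane endpoints. Measure serum ALT and AST, TUNEL, and cleaved caspase-3. Looking well on the first day does not rule out liver failure on the second.

4. Fix your harvest ahead of the first group's decline. Studying recovery at three days will require piloting a lower dose.

5. Use rescued homozygotes as controls only once their signaling, injury, and survival have proved equivalent to the heterozygotes' under your challenge.

Support for this is limited to one line and dose. Too little wild-type protein is the probable but unproven cause, and there is no established safe fraction, so let your own pilot decide.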